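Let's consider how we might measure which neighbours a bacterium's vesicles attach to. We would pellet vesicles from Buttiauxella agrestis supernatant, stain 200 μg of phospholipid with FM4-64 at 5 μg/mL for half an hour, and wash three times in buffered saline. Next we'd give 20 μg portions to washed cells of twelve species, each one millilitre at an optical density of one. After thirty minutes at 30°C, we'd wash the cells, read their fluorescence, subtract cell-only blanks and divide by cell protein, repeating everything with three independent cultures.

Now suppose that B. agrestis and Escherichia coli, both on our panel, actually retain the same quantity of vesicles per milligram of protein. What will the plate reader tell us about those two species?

If this comparison gave you a wrong answer despite clean blanks, I would look first at the thirty-minute incubation. FM4-64 is not covalently attached, so it can leave vesicles and enter cell membranes. Washing the vesicles removes free dye beforehand but cannot prevent later exchange, and cell-only blanks cannot reveal it. Your cells supply roughly a few tens of micrograms of lipid, comparable to the 20 μg added, so some transfer is plausible.

To create a false preference, though, one species would have to take up or retain appreciably more dye per milligram of protein. For example, if transferred dye made up a third of the signal in one, the other would need four times as much transfer to read twice as bright. B. agrestis and E. coli are related enteric rods with broadly similar outer membranes and lipid-to-protein ratios. Transfer should add a similar amount to both, and the dye should be similarly bright in each. This concern carries more weight for panel members with very different envelopes, such as any Gram-positive species.

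The other step your blanks cannot see is a change to the vesicle surface. Assuming a one-millilitre staining volume, you have roughly 8 nmol of cationic dye for 270 nmol of phospholipid, or about 3% before washing and before counting lipopolysaccharide. That could soften the negative charge a little, but both species receive the same preparation, and your supposition already fixes their retention as equal.

You should therefore see about the same blank-corrected fluorescence per milligram of protein for the two species, with a ratio near one. The dye is unlikely to manufacture a strong preference for B. agrestis over E. coli. Treat the readings as a relative comparison, since converting them to absolute amounts of bound vesicle would need a check with a covalent label.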